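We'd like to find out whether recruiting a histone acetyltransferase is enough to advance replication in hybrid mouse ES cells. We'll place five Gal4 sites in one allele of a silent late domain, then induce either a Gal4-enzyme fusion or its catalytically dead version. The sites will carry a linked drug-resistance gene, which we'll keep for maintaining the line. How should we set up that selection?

The familiar objection is that protein binding alone might change timing, and your dead enzyme answers it.

It doesn't address the working gene next to the binding sites. A supporting component that is active at the measured spot can both shift the starting point and respond to the treatment. Since transcription can bring replication forward, probably through elongation, your marker might shrink the room for an advance. Alternatively, acetylation might stimulate it, making an effect that depends on the marker look like the enzyme's alone.

Drive resistance with human PGK, and read the sequence to be sure which PGK you have. On a short hygromycin-TK transcript, the mouse version can advance a late domain where the human one has no detectable effect. Direct evidence is limited to one locus, though human PGK is rarely disruptive elsewhere. Use a terminated transcript of around 2 kb, turned away from long genes, because that neutrality is lost when it drives a long one.

Check that a cassette-only allele keeps its parental relationship to the homolog. Then sequence nascent RNA by allele, with and without induction. If recruitment increases transcription, delete the cassette and repeat the timing measurement before claiming sufficiency.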